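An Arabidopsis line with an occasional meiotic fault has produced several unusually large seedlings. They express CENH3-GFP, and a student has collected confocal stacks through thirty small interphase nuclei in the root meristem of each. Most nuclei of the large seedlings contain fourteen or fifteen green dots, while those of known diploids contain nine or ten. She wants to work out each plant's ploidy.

Each centromere contributes a dot, so the observed count equals the chromosome number, minus missed or merged centromeres, plus unrelated spots. In meiocytes, tetrads and young microspores, that last term includes a native green dot, which is why spore counts must wait until the late uninucleate stage.

These nuclei come from roots, so that contribution drops out. Count as usual and divide the upper typical count by five: 15/5 indicates triploidy. Experience with dot counting varies between laboratories, so check against known diploids. Hers give the expected ten or slightly fewer.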